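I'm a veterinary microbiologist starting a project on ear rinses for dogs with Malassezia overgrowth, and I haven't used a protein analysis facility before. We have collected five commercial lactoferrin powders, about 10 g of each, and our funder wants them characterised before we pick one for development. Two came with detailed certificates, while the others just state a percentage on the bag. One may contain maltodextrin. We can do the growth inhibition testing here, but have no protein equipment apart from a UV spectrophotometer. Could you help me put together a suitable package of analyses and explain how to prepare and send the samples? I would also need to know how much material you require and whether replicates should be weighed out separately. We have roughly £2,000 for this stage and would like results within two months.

I would request lactoferrin content by HPLC against a reference standard, SDS-PAGE for contaminants and fragments, total protein by nitrogen, moisture, and iron by ICP. Iron matters because saturated lactoferrin is often less inhibitory. Even with little iron, pure, intact material can be much weaker than fragment-rich powder, possibly because some fragments are more antifungal. This is uncertain for Malassezia, so don't discard a powder on purity before testing inhibition. Ask for 2 and 100 µg gel loadings, as overloading reveals minor fragments. Test all five alike, since bag percentages may mean total protein. Add an enzymatic maltodextrin assay, as total carbohydrate tests also detect lactoferrin's own sugars.

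Your budget and deadline are plausible at a university facility, but get an itemised quote, prioritising HPLC, iron and the gel. Spend anything left on checking the best two by MALDI-TOF for fragments and calorimetry for heat damage.

About 2 g per powder is usually enough, but confirm before posting. Mix each bag well, fill coded, airtight tubes using a plastic spatula, and send them at ambient temperature, bagged with desiccant, enclosing the certificates. One tube each will do. Ask the facility for three separate weighings for HPLC and two for iron, as repeat injections only measure instrument precision. Keep the remainder dry and refrigerated.

Meanwhile, read clarified 10 mg/ml solutions at 465 nm, where pure, saturated lactoferrin gives roughly 0.5 in a 1 cm cell, and twentyfold dilutions at 280 nm to estimate protein.

Compare inhibition both per milligram of powder and per milligram of lactoferrin, then choose on activity, cost and supply. Check that the winning lot is still available before committing.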